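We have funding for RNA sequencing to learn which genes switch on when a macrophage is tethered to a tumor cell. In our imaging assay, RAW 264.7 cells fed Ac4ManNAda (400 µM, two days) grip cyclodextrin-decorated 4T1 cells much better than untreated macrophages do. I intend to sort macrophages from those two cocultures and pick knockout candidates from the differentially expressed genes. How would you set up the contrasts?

Compare labeled macrophages meeting decorated 4T1 cells with the same batch meeting undecorated ones, and choose knockouts from that contrast. Your proposed comparison would mix tethering genes with responses to adamantane itself. Labeling alone increases CD11b and drives CD86 and F-actin about as high as lipopolysaccharide does, even though nitrite stays flat.

Add cyclodextrin-free cultures receiving vehicle, Ac4ManNAda, amantadine (up to 800 µM), ManNAc (2 mM) or Ac4ManNAc (400 µM). Expect amantadine, unlike ManNAc, to reproduce some activation. Those markers can't predict the whole transcriptional response, so sequence these controls too.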